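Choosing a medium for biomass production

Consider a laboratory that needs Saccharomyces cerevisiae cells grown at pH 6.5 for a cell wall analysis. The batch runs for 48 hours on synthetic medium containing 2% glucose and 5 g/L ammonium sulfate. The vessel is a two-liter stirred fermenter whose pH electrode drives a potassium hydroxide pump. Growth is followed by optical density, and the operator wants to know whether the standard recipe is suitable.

Keep the standard ammonium sulfate recipe and set the controller to pH 6.5. Calibrate the electrode, fill the base reservoir, bring the medium to its set point before inoculation, and check an occasional sample on a separate meter.

Medium composition becomes a difficulty when a batch must hold its pH with no additions. Yeast releases protons as it assimilates ammonium, so an unattended flask turns strongly acidic. Concentrated buffer can delay growth near neutrality, and urea as the only nitrogen source can slow growth while raising pH. Such flasks are best given 2.5 g/L each of ammonium sulfate and urea, with very dilute citrate-phosphate.

In this fermenter, however, the pump neutralizes acid as it appears. The acid never accumulates, so there is no drift for urea to offset and no need for added buffer. Changing the nitrogen source would only introduce another variable into the cell wall analysis. Run the batch as planned, and keep the pH and base addition records to confirm that the controller held its set point.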